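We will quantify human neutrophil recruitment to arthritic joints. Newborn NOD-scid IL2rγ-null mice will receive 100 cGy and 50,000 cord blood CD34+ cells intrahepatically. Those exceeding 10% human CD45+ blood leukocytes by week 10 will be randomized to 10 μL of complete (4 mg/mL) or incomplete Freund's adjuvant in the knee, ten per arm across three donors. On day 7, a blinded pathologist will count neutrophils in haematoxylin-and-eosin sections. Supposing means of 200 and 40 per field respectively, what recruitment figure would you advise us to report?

My first question is whose neutrophils the pathologist would be counting. These mice lack T, B and NK cells, but they still make their own neutrophils, and 100 cGy is a sublethal dose that leaves mouse granulopoiesis running. Those cells respond readily to mycobacterial adjuvant, and haematoxylin and eosin cannot reliably assign species in an inflamed joint.

Could the mouse contribution be small enough to ignore? I would need most infiltrating neutrophils to be human, and I expect the reverse. Human CD45+ cells at week 10 in this strain are mostly B cells, while mature human neutrophils are typically scarce in blood. Passing the 10% threshold therefore says little about them. Subtracting the incomplete-adjuvant arm doesn't help, because complete adjuvant increases mouse recruitment too.

I would report no human recruitment figure from these counts. They support a fivefold increase, or 160 more per field, in total neutrophils, probably mostly mouse. To get the human number, I would stain adjacent sections for human-specific CD66b alongside mouse Ly6G, or run flow cytometry on digested joints with both species' CD45, those markers and counting beads. Irradiated, unengrafted mice given the same injections would show how much the host produces alone.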